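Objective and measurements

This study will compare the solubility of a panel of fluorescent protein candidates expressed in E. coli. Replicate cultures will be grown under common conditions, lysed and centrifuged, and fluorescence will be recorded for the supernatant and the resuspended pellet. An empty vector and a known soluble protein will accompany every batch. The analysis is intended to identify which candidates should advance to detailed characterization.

The conventional choice would be to rank bright cultures by their sonicated supernatants. However, brightness can coexist with mostly insoluble protein, and laboratory experience indicates that sonication can inflate apparent solubility. Because results are inconsistent between laboratories, we will assess this locally before excluding candidates.

Primary samples will be extracted with B-PER detergent, unsonicated, as a practical default whose superiority is unproven. Following 10 minutes above 20,000 × g, the outcome will be S/(S + P), using linear, background-subtracted fluorescence from equal volumes of supernatant (S) and resuspended pellet (P). Poor extraction of the soluble control will prompt improved lysis of all samples.

Cultures of several candidates and that control will also be split between B-PER and sonication, then centrifuged identically. Concordant fractions will validate either choice. Where sonication yields more, both supernatants will undergo size-exclusion chromatography, with excess fluorescent aggregates favoring B-PER and excess normal-sized protein suggesting under-extraction.

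Differences below replicate variation will be scored as ties. Rankings will remain provisional, and finalists will advance only upon confirmation by size-exclusion chromatography.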